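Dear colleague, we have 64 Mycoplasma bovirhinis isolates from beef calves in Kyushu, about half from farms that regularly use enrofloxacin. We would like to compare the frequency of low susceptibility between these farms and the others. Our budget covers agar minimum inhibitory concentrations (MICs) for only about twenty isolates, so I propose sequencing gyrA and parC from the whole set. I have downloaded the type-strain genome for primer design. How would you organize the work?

Budget for three targets. Most of your isolates probably carry parC′, a divergent homolog that usually coexists with parC and often holds the only Ser80 substitution. Type-strain primers could miss around half of your mutants while returning convincing wild-type reads.

1. Collect field-isolate genomes and query them with ParC by tblastn under genetic code 4. Set GyrA hits aside. Expect about 76% protein identity between ParC and ParC′, and at least 95% within each type. If you find no parC′, sequence the genome of an isolate whose MIC is high despite wild-type or unamplifiable parC.

2. Make one primer pair each for gyrA, parC and parC′. Products should be 450–550 bp and include GyrA codons 70–90 or ParC codons 67–87, numbered as in E. coli. These stretches are conserved, so put the primer 3′ ends where the homologs' flanks differ. Sequence both products from a dual carrier to prove specificity.

3. Clone all 64 cultures, run every reaction on each, and sequence the products. Cloning avoids pooling mutations from different strains or picking up M. verecundum with the parC′ primers. Accept one absent homolog if the controls work, but repeat any test in which both fail.

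4. Score low susceptibility where a GyrA Ser83 substitution accompanies a Ser80 substitution in ParC, ParC′ or both. Expect GyrA changes almost everywhere. Score higher susceptibility only where each homolog present is wild type, and resolve other patterns by MIC.

5. Spend your remaining MIC tests across the groups, making sure to include parC′-only mutants and isolates scored susceptible. Some overlap around 2–4 µg/mL is normal. An unexplained high value should prompt a search for another copy.

Then compare the farms. Keep the MIC check even if money is tight, since the contribution of parC′ has not been shown functionally. Present the results as predicted MIC groups, as there are no established clinical breakpoints.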